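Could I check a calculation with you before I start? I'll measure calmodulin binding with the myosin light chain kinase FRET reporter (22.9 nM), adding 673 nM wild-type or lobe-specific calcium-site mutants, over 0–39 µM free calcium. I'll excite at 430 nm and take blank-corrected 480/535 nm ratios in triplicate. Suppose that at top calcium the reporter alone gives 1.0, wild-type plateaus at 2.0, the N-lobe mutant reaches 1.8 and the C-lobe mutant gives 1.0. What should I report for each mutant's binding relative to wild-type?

Report about 80% of the wild-type response for the N-lobe mutant and no detectable binding for the C-lobe mutant, both at 673 nM calmodulin and 39 µM free calcium.

I'd subtract the reporter-alone ratio first. Wild-type changes it by 2.0 − 1.0 = 1.0, so the N-lobe mutant gives 0.8/1.0, or 80%, and the C-lobe mutant gives 0/1.0, or 0%. Dividing the raw ratios would wrongly give 90% and 50%.

Could the C-lobe mutant be sitting on the reporter without changing FRET? It would have to occupy a good share of the reporter while leaving the fluorophores' spacing and orientation essentially untouched. But binding folds the very linker that joins them, so I'd expect even a partial complex to move the ratio somewhat. Your N-lobe mutant shows that calmodulin with one disabled lobe can still give a large signal. The C-lobe also normally provides the stronger anchor on this peptide, so losing binding when its calcium sites are disabled makes sense. Entirely silent binding is too unlikely to change my reading, and “no detectable binding” already allows for a weak interaction at higher concentrations.

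Calmodulin is in roughly 29-fold excess, so depletion by the reporter is negligible. Give the triplicate spread with each value, and label the column “binding response, percentage of wild-type”, since these are normalised signals at one calmodulin concentration, not relative affinities.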